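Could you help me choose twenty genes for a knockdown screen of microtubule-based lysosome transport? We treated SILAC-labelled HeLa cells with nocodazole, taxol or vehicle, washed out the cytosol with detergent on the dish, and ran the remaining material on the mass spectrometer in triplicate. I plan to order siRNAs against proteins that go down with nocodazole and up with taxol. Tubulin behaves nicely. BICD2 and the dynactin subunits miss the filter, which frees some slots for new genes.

The usual filter keeps whatever follows tubulin, and its flaw is assuming that the rest of the residue ignores the drug. Your dishes also retained nuclei. Nocodazole can increase residual dynein, dynactin, BICD2 and LIS1, apparently by recruiting them to the detergent-resistant nuclear envelope. Each ratio reflects gains elsewhere minus losses from microtubules, so your filter could discard the very motor that carries lysosomes inward.

Here is how I would build the order.

1. Verify that EML4 or MAP4 fell along with tubulin. Leave dynein out of both quality control and normalisation.
2. Confirm that the labelled residues were mixed equally, then compute normalised log2(drug/vehicle) ratios across your replicates.
3. Sort from strongest nocodazole depletion downward. Test sliding windows of ten proteins for enrichment in microtubule annotations, and cut where ten consecutive windows show none. Proteins above the cut form your first pool.
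4. Drop the taxol requirement. A modest gain is supportive, but taxol displaces real binders, including MAP4 and EB3.
5. Make a second pool from proteins that reproducibly increase with nocodazole, favouring complexes whose members move together. Look for your missing BICD2 and dynactin here.
6. Stain leading candidates from both pools in treated and control cells, before and after extraction. For the second pool, inspect the nuclear rim first. Its recruitment of dynein and LIS1 has imaging support, but the partners' movement is partly inferred, and it may depend on cell type and cycle stage.
7. Allocate the twenty slots across both pools using those images and known function. An increase suggests relocation without itself establishing a transport role.

Finally, don't strike off a well-supported transport gene because its ratio is flat. Opposing movements can cancel, and weak binders can be lost in the wash.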